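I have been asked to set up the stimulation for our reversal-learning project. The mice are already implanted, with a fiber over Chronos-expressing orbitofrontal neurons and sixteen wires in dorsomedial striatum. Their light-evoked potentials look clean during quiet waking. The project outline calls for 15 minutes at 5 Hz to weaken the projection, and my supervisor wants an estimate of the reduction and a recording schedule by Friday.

A quick estimate taken from slice work would promise a substantial depression, and nearly all of it could be missing. In this projection in awake mice, I should expect 5 Hz to look much like no induction. Theta-burst is similarly ineffective, and I have no grounds to predict reversed effects either. The better candidate for weakening is five minutes at 60 Hz.

That expectation rests on little evidence, and slice recipes do work in other laboratories' awake preparations. I therefore need to check it in ours.

I will schedule three groups: 5 Hz, 60 Hz, and test pulses alone. Every mouse gets 15 ms probes every five seconds for half an hour before and afterward. I will take the peak-to-peak response within 100 ms of each probe, express it as a percentage of mean baseline, and average the wires so that each mouse counts once. The effect is each stimulated group's change minus the control change, with a confidence interval.

I also need video, because 60 Hz speeds mice up during delivery and slows them afterward, which could distort our learning task.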